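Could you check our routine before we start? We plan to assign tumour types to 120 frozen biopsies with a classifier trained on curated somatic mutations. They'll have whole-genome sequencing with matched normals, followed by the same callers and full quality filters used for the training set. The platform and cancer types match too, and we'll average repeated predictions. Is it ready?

Moving a trained model onto new data always makes me ask whether those data carry errors it never met. A recurring one can do outsized harm, probably because it nudges every sample in the same direction. With unfiltered mutation calls, a single false substitution in guanine repeats can cause most of a classifier's lost accuracy, so that is where I'd look for an explanation before blaming diffuse noise.

That requires failed calls to reach the model, though. Yours will be removed by the very filters that produced the training data. Full filtering is already the right preparation for real predictions, and it recovers more than deleting one artefact does. You need no class-by-class removal. Feed in the passing calls, average the runs and report the predictions as planned.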